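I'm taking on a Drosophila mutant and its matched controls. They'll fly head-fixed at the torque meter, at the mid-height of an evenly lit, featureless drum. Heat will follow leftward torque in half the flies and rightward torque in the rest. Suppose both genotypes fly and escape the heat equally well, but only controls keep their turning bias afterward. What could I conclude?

Normal escape with nothing retained is a result that cue placement alone can produce. In visual conditioning on black, patterns at eye level can be seen yet leave no measurable memory, while those 10–20° higher are remembered. Whatever the unknown mechanism is, it involves a pattern falling somewhere on the retina.

This drum has no pattern. The only thing predicting heat is the fly's own torque, so there's no visual cue whose elevation could be wrong.

I could therefore read the result in the ordinary way, as impaired memory in this motor-learning task. I'll keep the planned mounting, score heat-off preference for the safe turning direction, and compare the genotypes directly.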